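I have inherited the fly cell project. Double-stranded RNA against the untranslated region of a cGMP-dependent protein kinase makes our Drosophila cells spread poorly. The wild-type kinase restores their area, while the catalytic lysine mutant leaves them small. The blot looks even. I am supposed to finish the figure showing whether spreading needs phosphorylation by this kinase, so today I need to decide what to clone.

Most people would mutate the catalytic aspartate next, and that was my first thought. But both substitutions could disturb the same conformation and lose the same partner. My even blot would reveal none of that.

I need to switch the kinase off from somewhere else. I will change a single residue that touches cGMP in the regulatory region, avoiding anything that holds domains together. There are two cGMP sites, so I should try candidates in each. I will also clone the whole regulatory region without the kinase domain.

I will express these beside wild type and the lysine mutant at matched levels in depleted cells, then tabulate cell area against substrate phosphorylation with and without cGMP. Basal activity matters, because my new point mutants keep their active sites.

If one verified inactive variant restores spreading, that outweighs the lysine mutant's failure and argues that phosphorylation is dispensable. Fragment rescue in knockout cells would be firmer still. If everything fails, I can call a catalytic requirement more plausible. For now, my legend can only say that one mutant did not rescue.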